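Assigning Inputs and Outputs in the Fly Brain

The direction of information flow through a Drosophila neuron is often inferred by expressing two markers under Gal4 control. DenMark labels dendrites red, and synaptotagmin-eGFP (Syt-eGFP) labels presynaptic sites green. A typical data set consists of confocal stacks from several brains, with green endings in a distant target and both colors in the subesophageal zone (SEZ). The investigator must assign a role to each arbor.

The usual practice is to treat all green puncta as output, which can make a purely dendritic SEZ arbor appear mixed. The combined UAS-DenMark, UAS-Syt-eGFP reporter can stain this region aberrantly with unrelated drivers, suggesting expression that does not require Gal4. Neither a cleaner driver nor a larger sample removes a signal that comes with the reporter itself.

The decisive step is therefore a reporter-only control. Mate the same stock to flies carrying no Gal4, and take their progeny through staining and imaging beside the experimental animals, with all settings unchanged. A sample lacking primary antibody is inadequate because it does not test for stray GFP expression.

Next, inspect any unrelated drivers crossed to this stock, and regard a shared SEZ pattern as suspect. Map the neurons separately with a membrane marker, preferably in single-cell clones. Compare puncta with branches section by section, as a projection can merge fibers from different depths.

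Score a punctum only when it lies along those branches and the corresponding control location is empty or clearly dimmer. The spread among control brains determines the threshold. Examine the other target regions by the same standard. Where doubt persists, use an independent presynaptic marker, such as tagged Bruchpilot-short, again with a driverless control. Do not mask the whole SEZ, since true terminals, such as those of ascending neurons, can coexist with background.

Pending these checks, report the main polarity alone, for example that labeling suggests input in the SEZ and output in the protocerebrum. Note the SEZ puncta and explain that possible aberrant labeling prevented their interpretation. A pattern that also appears in controls should be identified as background in the figure legend, although this does not exclude local output.

This artifact is known only from limited qualitative observation. Its mechanism, magnitude and extension to other insertions are unsettled, so each laboratory should test its own stock. The caution lapses if the controls show no SEZ staining.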